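Give ATP to immortalized astrocytes in serum, and APOE4 cells produce bigger calcium peaks than APOE3 cells. Wash them into saline first and the APOE3 cells catch up, probably through losing lipoproteins. You would miss the difference.

Likewise, starve cancer cells before a receptor assay and they can stop stimulating themselves, probably because their own growth factor declines. You would say they never did it. Each time, a response to preparation passes for a trait.

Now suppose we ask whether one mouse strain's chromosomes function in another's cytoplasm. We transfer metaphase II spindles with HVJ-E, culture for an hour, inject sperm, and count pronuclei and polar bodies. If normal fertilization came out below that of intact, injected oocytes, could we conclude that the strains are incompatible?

Notice that only one group undergoes surgery before its test, so anything surgery provokes gets credited to biology. Transfer is our saline wash, our starvation, and it could create an apparent incompatibility.

So we couldn't. Aspiration and fusion can activate an oocyte, even with HVJ-E, probably by letting calcium in. During that hour, meiosis may proceed without sperm. Instead, inject the intact recipient, move it immediately into 2.5 micromolar cytochalasin B for five to ten minutes, swap spindles, fuse without delay and wash. Not every laboratory finds a benefit, so test both orders at matched oocyte age, including within-strain transfers. A true incompatibility should persist against those controls when the sperm goes in first.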